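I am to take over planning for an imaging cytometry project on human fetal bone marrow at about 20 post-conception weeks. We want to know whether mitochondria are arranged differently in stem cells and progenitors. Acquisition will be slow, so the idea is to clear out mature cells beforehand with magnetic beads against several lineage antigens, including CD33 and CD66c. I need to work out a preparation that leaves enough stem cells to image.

Those two antibodies give me pause. In second-trimester fetal liver, both antigens are broadly expressed on CD34+ cells, so depleting with either targets much of that population, possibly stem cells too. That finding concerns liver, which makes it a reason to check our marrow before I commit a sample to the beads.

I will Fc-block an undepleted aliquot and run it on the ordinary cytometer, with titrated CD33 and CD66c in different colours and fluorescence-minus-one thresholds set on the same marrow. Within live CD34+CD38−CD45RA−CD90+CD49f+ singlets, I will calculate the proportion carrying each antigen. I will also count directly the cells carrying at least one, since the two may travel together. Progenitors are half of our comparison, so I will inspect them as well.

A negligible loss would need to hold in a second donor, and then I would check recovery from a small bead run. Until those checks are passed, both antibodies stay out of my bead mix, and I will book extra imaging time.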